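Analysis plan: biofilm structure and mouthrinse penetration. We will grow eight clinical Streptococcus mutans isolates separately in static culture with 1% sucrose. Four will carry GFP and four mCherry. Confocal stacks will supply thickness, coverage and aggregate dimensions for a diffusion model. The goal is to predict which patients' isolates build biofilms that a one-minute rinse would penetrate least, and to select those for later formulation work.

Before any stack enters the model, each labeled strain will be imaged beside its unlabeled parent, and only strains that match will be eligible. Under these conditions, an S. mutans isolate can form a confluent lawn with a GFP construct but aggregate with an mCherry construct. Predicted penetration depends on geometry, so unchecked strains could yield a ranking that partly reflects our labeling.

1. Each strain and its parent will be grown in antibiotic-free biofilm medium in three independent cultures. If the main experiment uses selection, the labeled strain will also be grown with it.

2. We will confirm that labeled cells remain fluorescent, since plasmid loss could produce a misleading match.

3. At least five sites per sample will be imaged with a stain shared by parent and derivative. A strain passes if its architecture matches the parent's within replicate variation. An aggregating strain passes if its parent aggregates similarly.

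4. A strain that consistently differs will be rebuilt with the other reporter and checked again. This is a first attempt with no guarantee, and GFP will not be presumed neutral. If neither version matches, we will check a fresh transformant or another vector or marker.

5. Failures will be recorded as altered architecture, with no cause assigned. The comparison cannot establish whether the fluorescent protein, plasmid, marker, selection or a mutation is responsible.

6. Passing stocks will be grown from equal inocula under the same conditions for the main imaging. As the isolates grow separately, one passing color each is sufficient.

7. The model will be run on each stack, and predictions will be averaged within each independent culture before isolates are compared.

An isolate without a passing strain will be held out until it has one. We will rank the rest and take those with the lowest predicted penetration into formulation work.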